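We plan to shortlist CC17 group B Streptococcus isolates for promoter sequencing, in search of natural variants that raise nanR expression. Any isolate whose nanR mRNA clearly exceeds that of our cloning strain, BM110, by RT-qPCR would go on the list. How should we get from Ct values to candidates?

Each fold change is the isolate's level divided by BM110's, so:

isolate/BM110 = (isolate/typical CC17) × (typical CC17/BM110).

You want the first factor, but the second exceeds one. BM110 lacks SagCOH1II, a restriction-modification system in about 90% of CC17 that blocks transformation and raises nanR through methylation. Ordinary carriers would therefore fill your shortlist.

A representative denominator brings the second factor close to one. Screen every strain for SagCOH1II by PCR, with the carrier COH1 as positive control. Calculate ΔCt = Ct(nanR) − Ct(gyrA), then rank carriers by 2^−(ΔCt of isolate − ΔCt of COH1).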